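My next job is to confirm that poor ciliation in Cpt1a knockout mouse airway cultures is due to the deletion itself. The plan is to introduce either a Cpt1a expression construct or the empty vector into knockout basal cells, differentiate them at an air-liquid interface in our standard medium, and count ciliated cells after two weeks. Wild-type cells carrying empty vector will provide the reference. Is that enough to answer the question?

The essential step is to compare Cpt1a with empty vector in cells split from the same knockout preparation. That matches delivery, selection and handling, leaving the restored gene as the difference.

The word "rescue" does make me pause. When people try to bypass blocked fat oxidation with acetate or citrate, 5 mM of either can itself suppress airway differentiation and conceal a benefit. Labs don't all see the same response, so in that experiment I would check the supplement alone on our cells. But these cultures stay in standard medium, and I am only putting back the missing enzyme. There is no supplement to test or titrate.

I'll use three independent preparations, verify CPT1A protein by immunoblot, and count ciliated cells blind to group. Recovery toward wild type with the construct, but not with empty vector, would tie the defect to the deletion. That claim doesn't require me to identify the downstream metabolite.

The three planned groups are enough, so I'll start expanding the basal cells.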